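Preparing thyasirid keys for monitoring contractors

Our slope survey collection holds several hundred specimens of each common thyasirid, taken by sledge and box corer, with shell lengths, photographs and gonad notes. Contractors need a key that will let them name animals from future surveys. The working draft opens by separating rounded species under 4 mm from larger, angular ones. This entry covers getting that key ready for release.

Samples taken with the same gear share its blind spots, however numerous they are. Larger, more angular individuals of a "small" species may be absent from our collection and would key out wrongly.

1. List lengths by gear, penetration, sieved depth and area, because sledges skim and cores cover little seabed.
2. Above all, examine deep-digging, sediment-rich trawls, including museum lots filed under other names. These offer the best chance of finding buried, scarce or clustered animals.
3. Connect large and small shells by prodissoconch characters or DNA, since neither changes with growth.
4. Plot shell proportions against length. A trend continuing through the biggest shells means their shape cannot be assumed final. Ripe gonads do not override this, as growth can continue after maturity.
5. Keep the size couplet only where deep, bulky samples show the same limit. Elsewhere, prefer growth-independent characters, give observed maximum and ripe sizes separately, and mark full-grown form as unconfirmed.
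6. Do not inflate size ranges by guesswork. The field evidence is slight and offers no multiplier, and many species truly are tiny.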